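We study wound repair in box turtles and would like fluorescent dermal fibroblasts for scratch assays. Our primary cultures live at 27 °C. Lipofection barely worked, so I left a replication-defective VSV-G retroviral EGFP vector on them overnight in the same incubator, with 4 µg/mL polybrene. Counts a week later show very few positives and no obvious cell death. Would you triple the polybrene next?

I would leave the polybrene alone and change the infection temperature. Conditions that favour reptile cell growth can be too cool for efficient delivery by a mammalian vector. Extra polybrene helps attachment, but it risks toxicity and leaves that problem in place. Sea turtle fibroblasts cope with a night at 37 °C and transduce better for it. Whether box turtle cells do is uncertain, so check as follows.

Prepare three plates at roughly 40% confluence. In your biosafety level 2 cabinet, give replicate wells the same dose from one vector batch. On every plate, reserve wells for medium alone and polybrene alone, so that you can tell heat damage from chemical damage.

Incubate one plate each at 27, 30 and 37 °C for 16 hours. Then refresh the medium and bring them all back to 27 °C.

Count on days three and seven, and adopt the condition with the most viable green cells that resume dividing. If 37 °C injures them, try fewer hours or settle on 30 °C. Run the scratch assays at 27 °C after recovery.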